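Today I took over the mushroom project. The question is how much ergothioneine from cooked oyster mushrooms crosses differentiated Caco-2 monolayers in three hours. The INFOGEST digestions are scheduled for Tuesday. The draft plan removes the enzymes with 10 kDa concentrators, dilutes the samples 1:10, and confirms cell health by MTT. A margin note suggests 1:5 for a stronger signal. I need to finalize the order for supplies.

I will order 3 kDa concentrators. Although 10 kDa retains intact enzymes, its filtrate can open the barrier without affecting MTT, exaggerating transport. The tighter filter usually permits 1:10, while 1:5 depends on the food.

Other groups' results are mixed, so I will pilot both dilutions for three hours and check ergothioneine recovery through the filter. I will divide each well's final electrical resistance by its starting value and compare that with medium-only wells. A dilution qualifies only if this ratio and viability both reach 80% of control.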